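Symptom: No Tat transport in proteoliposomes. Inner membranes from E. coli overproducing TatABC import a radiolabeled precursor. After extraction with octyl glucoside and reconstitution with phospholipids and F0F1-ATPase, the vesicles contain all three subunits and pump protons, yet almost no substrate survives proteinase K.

The likely cause is a shortage of the glycolipid MPIase, which carries over poorly even from active membranes. Keep the detergent, which is compatible with activity. Prepare donor liposomes containing purified E. coli MPIase and dioleoylglycerol, each at 25% relative to phospholipid. Combine four parts proteoliposomes with one part donor, by phospholipid, for about 5% of each. Freeze, thaw and sonicate three times, then extrude through 0.4 µm pores. Reassay beside vesicles given dioleoylglycerol alone. Count protected full-length precursor as transported, because the signal peptide may remain attached.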